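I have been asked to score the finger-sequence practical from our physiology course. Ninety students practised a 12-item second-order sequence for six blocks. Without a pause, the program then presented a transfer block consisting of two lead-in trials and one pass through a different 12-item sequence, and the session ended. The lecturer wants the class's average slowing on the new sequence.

A hasty block average would understate the slowing if the new sequence kept repeating, because people begin adapting within two or three passes. Readjustment in a return block could also inflate the baseline. Here, though, students saw one pass and then stopped, so there are no later cycles or return trials to dilute anything.

I'll use the ordinary contrast. For each student, I'll drop the two lead-in trials and subtract median correct reaction time at the end of training from the transfer median. Then I'll report the class mean with its confidence interval.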